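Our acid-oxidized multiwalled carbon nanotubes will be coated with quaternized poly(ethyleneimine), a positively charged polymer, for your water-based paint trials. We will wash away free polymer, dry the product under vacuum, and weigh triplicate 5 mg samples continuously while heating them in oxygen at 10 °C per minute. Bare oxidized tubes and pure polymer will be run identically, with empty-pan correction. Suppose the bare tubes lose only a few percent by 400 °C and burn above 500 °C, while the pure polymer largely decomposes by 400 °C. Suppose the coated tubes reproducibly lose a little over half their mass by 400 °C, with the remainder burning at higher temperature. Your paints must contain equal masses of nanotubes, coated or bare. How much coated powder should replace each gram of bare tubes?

Read directly, a loss of about 55% would leave 45% nanotubes and call for roughly 2.2 grams of coated powder. That calculation assumes the tubes and polymer burn together just as they do separately, which your two reference runs cannot test.

It helps to ask whether washed tubes could hold that much polymer. Multiwalled tubes typically offer 100 to 300 square metres per gram, and a highly charged polymer adsorbs at around a milligram per square metre before repulsion limits further uptake. That gives 0.1 to 0.3 grams per gram of tubes, or about 10 to 25% of the product. The direct reading requires 1.2 grams per gram, at least four times as much. Polymer trapped in bundles could add some, but the gap is suspicious.

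Could some of the early loss be nanotube carbon? In oxygen, a burning coating releases heat and reactive species directly onto walls already damaged by acid. Local temperatures can exceed the recorded value, and any residual alkali salts can catalyse carbon oxidation. The more defective tubes could therefore burn before 400 °C, leaving the sounder ones to burn later. That would give your two stages, reproducibly.

Retained water and the tubes' own oxygen groups should account for only a few percent, given the vacuum drying and your bare control. Polymer char would make the tube content look higher, so it cannot explain the gap.

I would not adopt 2.2 grams, because it risks putting substantially more nanotubes into the coated paint. My provisional estimate is about 1.3 grams, with only moderate confidence, since it rests on typical adsorption values. Before we mix anything, obtain elemental nitrogen analysis of the dried coated tubes, bare tubes and pure polymer. The polymer fraction is the coated-minus-bare nitrogen content divided by the polymer-minus-bare content, regardless of when each component burns. Divide one gram by one minus that fraction, and we will use that mass for each gram of bare tubes.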